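**Abundance as a hidden variable**

A moderate defect in mice lacking one domain of a transcription factor invites the verdict that the domain matters only moderately. But the altered protein may be unusually plentiful, possibly through lost self-repression, and partly make up for its weakness. In general, a phenotype obtained at one abundance is an unreliable guide to another.

**Worked case**

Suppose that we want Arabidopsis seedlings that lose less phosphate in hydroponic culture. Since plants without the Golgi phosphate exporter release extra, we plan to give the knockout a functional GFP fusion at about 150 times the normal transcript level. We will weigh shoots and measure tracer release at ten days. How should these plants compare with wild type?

The plan extrapolates from natural abundance to a level at which a protein may escape its usual controls. The transgene takes the place of the overproducing mouse allele, and efflux that of the developmental defect. One would naively predict tighter retention, and blame any failure on an inactive construct. The mouse warns against that inference, but cannot give the direction of the error, which is a particular fact about this exporter.

Expect restored growth, but two to three times wild-type efflux, at least as much as the knockout's. Most fluorescence will be in the Golgi, while an easily overlooked fraction at the plasma membrane probably releases phosphate directly. Establish normal function with at least two native-promoter lines, checking their transcripts and assaying them beside wild type and knockout. Study the high expressers separately, as gain-of-function plants.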